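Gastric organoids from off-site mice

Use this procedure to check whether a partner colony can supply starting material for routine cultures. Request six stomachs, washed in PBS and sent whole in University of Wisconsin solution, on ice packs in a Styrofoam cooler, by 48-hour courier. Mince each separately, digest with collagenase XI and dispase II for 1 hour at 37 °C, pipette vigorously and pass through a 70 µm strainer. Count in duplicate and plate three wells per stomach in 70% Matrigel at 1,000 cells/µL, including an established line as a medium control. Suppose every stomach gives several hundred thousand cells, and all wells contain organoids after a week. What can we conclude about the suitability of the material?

If I imagine these stomachs later proving a poor source, I look first at the journey, because the established line tests the medium and Matrigel but never experiences shipping. Two days without a blood supply will kill some cells, and a total count could include dead ones. To make the material unsuitable, though, that loss would have to leave too few progenitors to start cultures reliably. Cold University of Wisconsin solution limits such injury, and dead cells cannot build organoids. With growth in all 18 wells from six stomachs, I find a loss that severe very unlikely, even if efficiency is below that of fresh tissue.

I also wonder about mincing the whole organ, since the mouse forestomach is squamous and can produce its own organoids. It would have to supply nearly all the growth to mislead me. Glandular progenitors grow readily in standard gastric medium, so I doubt that, and their hollow cysts are usually easy to distinguish from dense squamous structures.

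I would conclude that the partner colony can supply suitable starting material by this route. Several hundred thousand cells at 1,000 cells/µL gives several hundred microlitres of suspension per stomach, enough for several domes, and every stomach established cultures. I would go ahead, watching expansion through the usual first passages. The result does not show that yield or viability equals that of fresh tissue, but routine supply does not require that.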